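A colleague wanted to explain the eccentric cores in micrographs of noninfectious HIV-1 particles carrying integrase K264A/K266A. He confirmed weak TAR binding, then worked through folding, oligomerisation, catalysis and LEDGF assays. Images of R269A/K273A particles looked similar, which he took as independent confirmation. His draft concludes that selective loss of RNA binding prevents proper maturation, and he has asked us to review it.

The integrase C-terminal domain (CTD) binds RNA through residues that also bind the Rpt1 domain of host INI1/SMARCB1. Both of his mutants impair these interactions to about the same extent, so the second mutant repeats the ambiguity of the first. His controls are worth keeping, but none examines this overlap. W235E illustrates the gap, since it keeps LEDGF binding while losing nearly all INI1 binding.

The essential addition is a side-by-side binding test. He should purify His-SUMO-INI1(183–304), avoiding the poorly binding 183–265 fragment. He should then titrate wild-type GST-CTD against it and against biotinylated TAR in Alpha assays, and compare the mutants at subsaturating concentrations. The buffer should contain about 100 mM NaCl, as 500 mM suppresses RNA binding but spares INI1 binding. For each partner, he should report (mutant − background)/(wild type − background), with W235F as the control that keeps both interactions and W235E as the one that loses both.

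Next, he should compete TAR against INI1, and the reverse, on wild-type CTD. Four-parameter fits should give similar IC50 values, which are not affinities, and an unrelated stem-loop should have little effect.

Full-length co-immunoprecipitation should follow. This matters especially for K264A/K266A, which lacks the cellular confirmation available for R269A/K273A. Later, he can blot equal amounts of particles for INI1, using W235E or R228A as a reference for lost incorporation.

The word "selective" can stay only if INI1 binding remains near wild type, judged against his replicates and W235F. That is unlikely for either mutant. His micrographs would still support this sentence: "A CTD surface that binds both RNA and INI1 is required for normal core formation."

A stronger claim needs independent evidence or a mutant that separates the functions, and no tested substitution does. Removing INI1 would not decide it, because particle production suffers. Other partners, including SAP18, also remain possible.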